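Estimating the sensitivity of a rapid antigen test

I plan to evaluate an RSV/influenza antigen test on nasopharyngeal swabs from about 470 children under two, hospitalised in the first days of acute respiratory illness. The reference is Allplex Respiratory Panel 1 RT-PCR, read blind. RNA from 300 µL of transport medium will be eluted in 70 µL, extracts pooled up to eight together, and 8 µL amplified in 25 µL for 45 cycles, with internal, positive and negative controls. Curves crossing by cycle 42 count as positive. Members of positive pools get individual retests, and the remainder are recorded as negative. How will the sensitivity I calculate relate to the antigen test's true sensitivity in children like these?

Pooling eight extracts dilutes each eightfold, costing about three PCR cycles. An infection missed this way would probably be antigen-negative too, so dropping it from the denominator would inflate sensitivity. The question is how many children could be affected.

Only samples already near the PCR detection limit, roughly in the high thirties of cycles or later, are at risk. Young children hospitalised early in RSV or influenza usually shed heavily, often crossing at roughly cycles 15–30, so three more cycles leave them well inside your cutoff of 42. A weak sample is also retested individually whenever another member makes its pool positive, which will be common in this population. Even losing 2% of infections would only turn a true sensitivity of 80% into about 82%, less than the sampling uncertainty of roughly ±6 percentage points with 150 positives.

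Your calculated sensitivity should therefore be a good estimate of the true sensitivity in children like these, with any upward bias from pooling too small to change the conclusion.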